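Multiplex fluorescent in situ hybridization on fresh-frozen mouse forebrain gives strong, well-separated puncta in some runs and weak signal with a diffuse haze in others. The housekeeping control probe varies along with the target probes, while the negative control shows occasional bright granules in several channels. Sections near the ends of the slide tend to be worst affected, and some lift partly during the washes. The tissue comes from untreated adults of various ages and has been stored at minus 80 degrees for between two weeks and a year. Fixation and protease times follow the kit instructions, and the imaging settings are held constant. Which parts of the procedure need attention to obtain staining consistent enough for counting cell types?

My best bet is uneven tissue preparation, especially drying and poor adhesion. A housekeeping signal that falls with the targets points to the tissue or its processing, and the slide ends are where reagent runs short first.

Keep sections away from the ends, redraw any leaking barrier, and cover them generously in a level, humidified tray. Handle one slide at a time so that nothing dries after protease. For adhesion, cut at 12 to 16 µm onto fresh Superfrost Plus slides, dry them for about an hour in the cryostat, and wash gently.

Next, optimize fixation and protease, since kit times are only starting points. Underfixed tissue is easily overdigested, causing haze and lifting. Put frozen slides straight into fresh, cold 4% paraformaldehyde, and compare 15 and 60 minutes of fixation against 15 and 30 minutes of protease on adjacent sections. Ragged DAPI nuclei suggest overdigestion, while intact nuclei with weak signal suggest underdigestion or degraded RNA.

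Storage is the third suspect. Intact, well-sealed brains usually keep for a year, but cut sections are best used within three months. Freeze brains within five minutes of dissection, and avoid repeatedly warming slide boxes.

The granules appearing in several channels are almost certainly lipofuscin, which increases with age. Confirm this on an unstained section, then match ages and mask anything that also appears in an empty channel. TrueBlack can help, but check that it spares your weakest probe.

The quickest way to separate these causes is one control-probe run with freshly cut and long-stored sections at both central and end positions. Failure at the ends implicates coverage, failure in old sections implicates storage, and failure throughout implicates pretreatment, reagents or oven temperature. If lifting persists, switch to perfusion-fixed tissue with its corresponding protocol.

For counting, include a reference brain in every run, set puncta thresholds against the negative control, and reject sections that miss a preset housekeeping minimum.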